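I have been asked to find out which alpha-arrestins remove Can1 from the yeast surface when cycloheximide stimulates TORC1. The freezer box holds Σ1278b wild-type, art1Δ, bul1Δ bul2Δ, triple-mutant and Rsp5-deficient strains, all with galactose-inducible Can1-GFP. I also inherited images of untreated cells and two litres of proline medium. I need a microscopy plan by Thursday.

The deletions can only tell me something if the response needs those adaptors. On proline, cycloheximide internalises Can1 even without Art1, Bul1 and Bul2, so I would wrongly dismiss all three. That behaviour is unexplained and thinly documented, but a spare triple-mutant culture would let me check it.

I will make fresh minimal medium at pH 6.1 with 10 mM ammonium sulfate as the only nitrogen source. Cycloheximide still raises TORC1 activity there. Arginine, lysine and histidine stay out because their transport could bring Art1 into play, so any auxotrophies need genetic complementation.

After galactose induction, I will give 3% glucose for an hour, then 50 µg/mL cycloheximide for three hours. For each strain, I will compare mean membrane fluorescence divided by mean internal fluorescence with its untreated value. I expect a drop in wild-type and art1Δ cells, and almost none without Bul1/2.

If I have to use the proline, I will stimulate with ammonium instead and delete YPT6 so that recycling cannot hide the response.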